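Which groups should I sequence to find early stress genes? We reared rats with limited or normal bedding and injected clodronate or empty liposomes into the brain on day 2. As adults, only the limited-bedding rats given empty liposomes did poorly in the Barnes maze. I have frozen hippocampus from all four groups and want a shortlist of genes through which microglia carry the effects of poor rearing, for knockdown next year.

Most people would pick genes that change with bedding in the vehicle rats and normalize with clodronate. That shortlist could send you after genes that poor rearing alone never affects. Newborn microglia engulf empty liposomes and can be changed by them, and your pups also underwent anesthesia and injection. Depletion would erase a response to that combination just as neatly as a response to bedding.

Before paying for knockdowns, raise a cohort with both bedding conditions split among no injection, saline, empty liposomes and clodronate. Compute limited minus normal bedding for maze performance and expression in every arm, by sex. Test whether those differences vary between arms, with confidence intervals. Prioritize genes whose bedding response is similar across the three controls and weaker after clodronate, provided the maze deficit behaves likewise. Set aside responses found only with empty liposomes or only after injection.

Whether such a combination really drives behavior is unsettled, and an established deficit in uninjected rats of matching sex and age would be reassuring. If you sequence only your frozen tissue, describe the hits as bedding responses in liposome-injected rats that may depend on the liposomes or procedure.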